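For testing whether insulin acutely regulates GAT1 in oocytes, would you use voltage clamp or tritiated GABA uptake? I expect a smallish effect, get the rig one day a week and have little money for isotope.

I'd use voltage clamp. Each oocyte serves as its own control, which removes the variation in expression that would bury a small effect in an uptake assay. One rig day a week is enough if you inject three to five days beforehand.

Inject about 25 to 50 ng of cRNA and culture in ND96, but treat and record with its KCl replaced by NaCl, since even 2 mM potassium can mask responses through the oocyte's own insulin receptor. Hold at -60 mV and apply 100 µM GABA for 20 seconds every five minutes. Once three responses agree, perfuse 100 nM insulin for 20 to 30 minutes and keep pulsing. Alternate with vehicle runs, since rundown could be as large as your effect. Aim for three or four cells of each per day across at least three frogs, and check insulin on uninjected cells too. Zero potassium is unphysiological and its benefit for clamped GAT1 is uncertain, so compare some cells in ordinary ND96. Confirm that phospho-Akt rises before accepting a negative result.

Record voltage steps without GABA before and after treatment, then subtract a final set in SKF-89976A to isolate the transporter's charge movement. If maximal charge and GABA current change together, that suggests trafficking, whereas a change in current alone suggests altered turnover. Leave the blocker until last because it washes out slowly. Include some 10 µM GABA pulses if you want to catch an affinity shift.

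Uptake is better if recordings won't stay stable, or for a final confirmation of flux. About 1 µCi/mL with cold GABA, in 200 µL per ten oocytes, uses very little isotope.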